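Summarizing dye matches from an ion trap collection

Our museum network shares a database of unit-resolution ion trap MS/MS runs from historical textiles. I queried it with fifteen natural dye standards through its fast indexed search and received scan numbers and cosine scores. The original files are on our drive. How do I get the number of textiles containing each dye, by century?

Best answer: People usually count everything above a score cutoff, but an index that simplifies spectra can hide conflicting peaks and badly inflate totals. Occasional visual checks will not fix that.

Unless recomputing a random subset shows your tool already uses raw spectra, rescore every hit from its original scan. Pair peaks one-to-one at ion trap tolerance, roughly 0.5 Da. Using consistently scaled intensities, divide the summed products of paired peaks by √(Σa² × Σb²) over all peaks. Start by requiring more than 0.7 and at least three matched ions, and only then count textiles.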